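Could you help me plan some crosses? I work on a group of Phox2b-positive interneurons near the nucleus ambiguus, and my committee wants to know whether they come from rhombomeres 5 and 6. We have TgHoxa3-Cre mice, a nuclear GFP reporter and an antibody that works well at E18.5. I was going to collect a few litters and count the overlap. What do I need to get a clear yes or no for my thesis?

The standard plan is to run that cross and read missing GFP as an origin elsewhere, but it cannot give you a clear no. Despite its r5/r6 description, TgHoxa3-Cre reaches only r5 and rostral r6. Caudal r6 is a plausible source for cells in your location, and they could all escape labeling while an r5 control looked perfect. Here is what I would do.

First, obtain MafB-Cre, which includes the whole of r6, and let it decide your main question. Get Egr2-Cre too, for r3 and r5. Breed each of the three lines separately to your GFP reporter.

Second, verify coverage in stage-matched embryos around the time your cells are specified, perhaps E11.5. Find the r5/r6 border from the Egr2-Cre stripe and measure how much farther back the other domains run. Don't settle for seeing GFP next to the otic vesicle. The supporting evidence is narrow, and the edge could shift with your reporter or strain.

Third, at E18.5, count GFP-positive, Phox2b-positive nuclei in your group and divide by all its Phox2b-positive nuclei. Keep each animal and driver separate.

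Fourth, compare the lines. If all three label the group, assign it to r5. If only Egr2-Cre fails, assign it to rostral r6. If only MafB-Cre succeeds, caudal r6 is likely, though inferred indirectly. If MafB-Cre fails despite verified coverage, you have support for your no. Intermediate fractions could reflect either several origins or mosaic recombination.

Fifth, look for Cre expression in the differentiated cells. Some neurons turn on MafB late, which could mimic ancestry, and microglia express it too. If you can, delete a gene your neurons need with each driver as corroboration.

Should the extra mice prove unobtainable, your cross can still deliver a yes. A negative would exclude r5 and rostral r6 only, and your thesis should say that caudal r6 was not tested.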